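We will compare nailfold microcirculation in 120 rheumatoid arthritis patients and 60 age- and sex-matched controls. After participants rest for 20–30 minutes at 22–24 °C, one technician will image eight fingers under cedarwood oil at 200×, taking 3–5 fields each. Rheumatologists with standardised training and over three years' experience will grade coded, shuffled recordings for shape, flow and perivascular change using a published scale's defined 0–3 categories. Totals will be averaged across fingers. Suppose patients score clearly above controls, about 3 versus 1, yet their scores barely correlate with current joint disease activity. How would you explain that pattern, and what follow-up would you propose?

Grading by eye involves judgement, so it is fair to ask whether the readers could produce this pattern. To create a two-point gap, they would have to score patients systematically higher, which coded, shuffled recordings largely prevent. Random disagreement could weaken a correlation, but you have defined categories, trained readers and averaging across eight fingers. Even a reliability of 0.7 would reduce a true correlation of 0.5 only to about 0.42, so subjectivity is unlikely to explain its near absence.

Smoking, hypertension, diabetes, Raynaud's phenomenon and medication could also differ between groups. These may contribute, but explaining the whole gap would take a large imbalance. For example, an extra fifth of patients with a condition adding two points would account for only 0.4.

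The likeliest reading is that your patients have real microvascular abnormalities that do not closely track current synovitis. Joint activity changes over weeks and responds to treatment, whereas capillary remodelling can accumulate over years and persist in remission. The score may thus reflect cumulative injury or a partly independent vascular process, which a single visit cannot distinguish.

I would first relate the shape, flow and perivascular subscores to disease duration, past CRP, erosive damage and autoantibodies, adjusting for those vascular factors. Then re-image patients starting treatment at baseline, six and twelve months, alongside an independent endothelial measure such as flow-mediated dilation. Structural changes that persist as joints improve and track past inflammatory burden would support cumulative injury.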